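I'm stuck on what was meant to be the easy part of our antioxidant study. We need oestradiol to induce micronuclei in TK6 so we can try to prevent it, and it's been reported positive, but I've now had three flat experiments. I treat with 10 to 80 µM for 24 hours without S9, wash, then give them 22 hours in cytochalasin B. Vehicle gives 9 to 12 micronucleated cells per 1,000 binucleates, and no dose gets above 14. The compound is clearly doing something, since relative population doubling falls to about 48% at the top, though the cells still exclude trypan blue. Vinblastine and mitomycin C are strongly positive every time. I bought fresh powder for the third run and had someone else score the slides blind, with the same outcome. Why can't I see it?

My best bet is that your exposure is too short. In TK6, 24 hours of oestradiol can leave micronuclei flat even at cytotoxic doses, and recovery doesn't substitute for longer treatment. It holds cells in G1, which fits reduced growth with intact membranes. They may need longer to divide with it present, though that explanation is unproven.

Treat for 48 hours, wash, then give about 23 hours in 4.5 µg/mL cytochalasin B. Run your 24-hour schedule alongside, each with its own controls. Aneugens often have narrow active windows, so use steps of about 10 µM from 30 to 75 µM, checking for crystals at the top. The second day should add little toxicity, but confirm that relative population doubling stays near 50% or above in parallel cultures without cytochalasin B. Keep cells below a million/mL, recording any dilutions.

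You could also be scoring the wrong cells, since those that missegregated during treatment may arrest and stay mononucleate. The quickest check is to score 2,000 mononucleates on each of your existing vehicle and upper-dose slides, still coded. If there's a rise, omit cytochalasin B and harvest half at washout and half after a day's recovery, or add it for the last day of exposure. Look at a cytospin taken before washing, too. Accumulated or disordered mitoses point to spindle disturbance, whereas very few suggest that cells are arresting before they can make micronuclei.

If 48 hours is also flat, your TK6 may simply respond too weakly, as they have little capacity to metabolise oestradiol. I'd then move to another responsive line, such as V79 or MCF-7, and copy its established schedule.

Before investing further, consider that oestradiol acts mainly as an aneugen at these concentrations, and an antioxidant may well not prevent micronuclei caused by spindle disturbance. If your hypothesis concerns oxidative damage from oestrogens, the redox-cycling metabolite 4-hydroxyoestradiol is a better candidate, with potassium bromate as an oxidative control. Aim for a reproducible threefold increase so that partial protection is measurable.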